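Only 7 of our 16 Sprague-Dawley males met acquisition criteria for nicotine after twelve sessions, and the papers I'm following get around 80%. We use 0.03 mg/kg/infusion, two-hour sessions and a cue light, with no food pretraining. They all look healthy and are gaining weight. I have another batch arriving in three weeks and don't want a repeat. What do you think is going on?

My best bet is that your procedure is simply slower than the published ones. Seven of 16 is unsurprising after twelve sessions without pretraining, and your dose is standard. Papers reporting 80% often use food restriction, lever pretraining or both, so check their methods and criteria.

If your rats feed freely, change that first, to about 20 g of chow daily, given after the session. Run them in the dark phase and allow 15 to 20 sessions on FR1, with a 20-second timeout.

Next, check delivery. The dose should be calculated as free base, because dosing by bitartrate weight gives only about a third as much. Adjust the pH to about 7.2 to 7.4, measure pump output and aim for infusions of about one second, since slow ones can be less reinforcing. Test the nine nonacquirers' catheters with methohexital or propofol, as healthy rats can still have failed lines.

Their records should help separate these causes. Few presses on either lever suggest poor exploration or motivation, a rising active preference suggests they need longer, and responding that rose then collapsed suggests lost patency. Plenty of infusions without a lever preference may mean that indiscriminate pressing earns enough nicotine at a low ratio. Such rats won't necessarily discriminate later, but try stepping them up to FR2 and then FR5. Count them as late acquirers if they reach 2:1 over a three-session window chosen beforehand, even if infusions fall.

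Before the new batch arrives, give the other patent nonacquirers another week or so with restricted feeding. If that fails, add two or three food training sessions next time, and judge acquisition only after food-driven pressing has faded. Ideally, run saline controls with identical cues and use the upper 95% confidence limit of their mean as your infusion cutoff.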